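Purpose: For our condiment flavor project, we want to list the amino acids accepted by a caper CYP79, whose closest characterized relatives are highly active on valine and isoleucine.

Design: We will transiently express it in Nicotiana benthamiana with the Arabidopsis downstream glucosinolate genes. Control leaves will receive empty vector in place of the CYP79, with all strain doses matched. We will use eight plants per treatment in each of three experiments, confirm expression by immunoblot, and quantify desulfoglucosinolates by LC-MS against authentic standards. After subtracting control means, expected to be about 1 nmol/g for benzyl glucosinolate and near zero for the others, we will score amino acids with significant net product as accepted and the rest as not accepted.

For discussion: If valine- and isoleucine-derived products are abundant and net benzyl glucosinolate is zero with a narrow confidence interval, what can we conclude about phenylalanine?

The 1 nmol/g in our controls means that the leaf already supplies some phenylalanine-derived precursor, which the Arabidopsis enzymes carry through to benzyl glucosinolate. That usefully shows that the downstream route and our detection both work for this product. Abundant valine and isoleucine products would likewise rule out an inactive caper enzyme, and matched strain doses remove unequal infiltration as an explanation.

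Subtracting the control, though, assumes that this background stays the same when our CYP79 is present, and we have reason to doubt that. The enzyme will flood the shared pathway with branched-chain oximes, which draw on the same downstream enzymes, glutathione and activated sulfate. As an abundant P450, it may also compete for reductase with whichever host enzyme makes the background. The empty vector imposes none of these demands. If the background fell from 1 to 0.3 nmol/g while our enzyme contributed 0.7, we would measure a net of zero. A narrow interval would only tell us that the totals agree precisely.

Such close cancellation would be something of a coincidence, and strong phenylalanine activity would probably show through it. Weak activity could hide quite easily, however, especially with valine and isoleucine competing for the active site. That matters because our list says whether an amino acid is accepted at all.

More plants would not separate the two sources. Neither would feeding labeled phenylalanine to the leaves, since both routes would incorporate it, and a catalytically dead CYP79 would not reproduce the flood of oximes. Separating them would take an assay without the host background, such as measuring phenylacetaldoxime formation in yeast microsomes.

We should therefore list valine and isoleucine as accepted and record phenylalanine as unresolved, with no net product detected in leaves. We can be fairly sure it is not a major source of product in this system. If we need to write "not accepted," we should first run that microsome assay on phenylalanine alone, with valine in parallel to show that the preparation is active.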